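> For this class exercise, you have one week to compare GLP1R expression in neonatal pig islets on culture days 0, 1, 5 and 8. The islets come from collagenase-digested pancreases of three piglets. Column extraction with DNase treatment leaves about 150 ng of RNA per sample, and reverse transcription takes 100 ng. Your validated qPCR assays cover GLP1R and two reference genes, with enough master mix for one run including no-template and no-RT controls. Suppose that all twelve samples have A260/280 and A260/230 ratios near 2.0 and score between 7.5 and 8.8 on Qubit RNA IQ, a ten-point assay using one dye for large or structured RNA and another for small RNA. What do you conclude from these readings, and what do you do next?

Those ratios near 2.0 make substantial protein or guanidine carryover unlikely, and the DNase treatment and no-RT controls cover genomic DNA. We have enough RNA for one reverse transcription each, so it is tempting to start. But absorbance says nothing about whether the molecules are intact, which leaves that judgement resting on the IQ scores.

Think about what those dyes see. One responds to large or structured RNA and the other to small RNA, so the score tracks damage only if cutting moves material from the first category into the second. Most of our RNA is ribosomal, and its fragments can remain well folded after several cuts. A sample could therefore score around eight while many of its messages are broken. The ten-point scale does not make this an electrophoretic integrity number.

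Would we expect partial degradation here? Pancreas is known to be exceptionally rich in RNase, and fresh neonatal islet preparations carry a lot of acinar tissue, which dies away in culture. Days 0 and 1 could well be more damaged than days 5 and 8. That would follow our comparison exactly and could resemble a rise in GLP1R. The narrow spread of scores does not exclude it if the assay barely responds to moderate damage.

Short amplicons and reference genes would help, but transcripts and amplicons need not lose signal equally, and two references can fall together. Three piglets would simply repeat the same bias. So I am fairly confident that the RNA is clean, while its integrity remains unknown. Degradation is a real risk, though these readings have not shown it.

We have about 50 ng spare per sample, and a high-sensitivity capillary electrophoresis run needs only a few nanograms and an afternoon. Let's keep the stocks frozen and run all twelve that way before reverse transcription, looking at ribosomal peaks and smearing by day. If the traces are good and comparable, we use our single qPCR run as planned. If the early samples are degraded, we compare only the days of similar quality and report the others as unresolved.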